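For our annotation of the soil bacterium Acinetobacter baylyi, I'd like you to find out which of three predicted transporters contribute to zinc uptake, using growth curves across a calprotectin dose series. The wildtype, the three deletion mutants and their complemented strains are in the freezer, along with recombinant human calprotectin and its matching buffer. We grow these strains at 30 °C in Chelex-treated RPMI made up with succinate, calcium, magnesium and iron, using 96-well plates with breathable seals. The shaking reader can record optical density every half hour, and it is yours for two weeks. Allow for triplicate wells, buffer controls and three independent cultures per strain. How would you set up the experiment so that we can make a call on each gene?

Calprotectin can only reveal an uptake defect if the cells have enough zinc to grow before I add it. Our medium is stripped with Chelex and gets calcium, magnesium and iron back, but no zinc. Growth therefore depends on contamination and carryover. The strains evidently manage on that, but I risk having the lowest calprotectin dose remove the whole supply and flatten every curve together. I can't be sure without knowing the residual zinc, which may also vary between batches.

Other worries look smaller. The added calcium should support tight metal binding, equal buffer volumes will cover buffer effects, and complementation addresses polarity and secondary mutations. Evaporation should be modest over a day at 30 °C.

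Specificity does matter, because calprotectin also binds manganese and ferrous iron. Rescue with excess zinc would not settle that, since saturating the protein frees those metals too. Which metal will the wildtype run out of first? We restore iron but no manganese, and an intact zinc transporter cannot relieve manganese starvation. Wildtype and mutants could therefore stall together, making a real importer look dispensable. I need zinc to be the only shortage.

At about 24 kDa and one manganese per heterodimer, 400 µg/mL calprotectin binds roughly 17 µM. I'll run the main 0–400 µg/mL series with 25 µM manganese chloride and no added zinc, supplying a minimal amount only if a strain cannot grow without the protein. Results are mixed between laboratories, so I'll first pilot the doses with and without manganese, checking that it is tolerated and helps, and that low doses leave measurable growth.

All seven strains will then get triplicate wells from three independent cultures in one medium batch, with a zinc add-back control. I'll call a gene a contributor if its mutant falls behind wildtype, relative to buffer, and both complementation and zinc restore growth. No phenotype leaves redundancy open.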